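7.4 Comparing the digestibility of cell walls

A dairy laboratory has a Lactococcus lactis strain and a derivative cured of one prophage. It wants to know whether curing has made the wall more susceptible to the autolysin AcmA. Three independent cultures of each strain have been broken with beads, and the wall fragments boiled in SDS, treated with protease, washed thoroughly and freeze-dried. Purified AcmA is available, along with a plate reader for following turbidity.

Most workers would first add equal amounts of enzyme to the two materials and follow clearing in one buffer at 30 °C. Here that is the right choice.

A broader design is needed when related strains are compared as intact cells. Triton X-100 can then obscure a membrane-dependent difference, while plain buffer at 30 °C may yield too little lysis. Such experiments should cross detergent with temperature and give particular weight to detergent-free buffer at 37 °C. These samples, however, have been broken and boiled in SDS. No membrane remains to influence digestion, and the experimenter sets the rate through the enzyme dose. One condition is sufficient.

1. Suspend each preparation evenly in 50 mM potassium phosphate, pH 7.0, at an OD600 of about 0.7. Keep material from different cultures separate.
2. Try several AcmA dilutions on the parental walls, and select one that gives a steady, readily measured decline.
3. Add that dose to every preparation. Include buffer blanks and walls without enzyme, which reveal settling or drift.
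4. Incubate at 30 °C and record OD600 at once and every 15 minutes, shaking before each reading.
5. Subtract the blanks and calculate percentage turbidity loss as 100 × (1 − ODt/OD0), where ODt is the current value and OD0 the starting value.
6. Estimate each preparation's initial slope, allowing for any decline without enzyme. Weigh the strain difference against variation among preparations, and repeat the digestion on another day.

Consistently faster clearing indicates walls that are more susceptible to AcmA under these conditions. Attributing this to the prophage requires restoring it, because cured strains may carry unrelated mutations. If both materials clear well and at similar rates, report that no difference in wall susceptibility was detected. Either conclusion applies to the isolated walls, which are what the laboratory set out to compare.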